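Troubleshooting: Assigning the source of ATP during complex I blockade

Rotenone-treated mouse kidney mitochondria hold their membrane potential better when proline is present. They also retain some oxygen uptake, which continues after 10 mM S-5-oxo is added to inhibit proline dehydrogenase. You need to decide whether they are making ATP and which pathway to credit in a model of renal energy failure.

Repeat the experiment with tetrahydro-2-furoic acid (THFA) before assigning a pathway. THFA inhibits proline respiration in both mouse liver and kidney mitochondria. S-5-oxo at 10 mM does so in liver but has almost no effect in kidney, so trusting it could wrongly remove proline dehydrogenase from your model.

1. Supply 2 mM ADP and 5 mM proline as the only fuel. Compare vehicle with 2, 5 and 10 mM THFA, keeping proline unchanged because the two compete.
2. While following membrane potential, add oligomycin after ADP, rotenone and proline. Increased polarization shows that ATP synthase was producing ATP. Decreased polarization shows that it was consuming ATP.
3. Repeat with THFA, which should eliminate proline's benefit. Separately, confirm that extra glutamate cannot substitute for proline.
4. Check that proline-supported polarization tolerates atpenin A5 but is lost with myxothiazol.

Forward operation with these controls supports crediting proline dehydrogenase. Support for the inhibitors' tissue pattern is still limited, so verify it by running both at equal doses, with liver alongside.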